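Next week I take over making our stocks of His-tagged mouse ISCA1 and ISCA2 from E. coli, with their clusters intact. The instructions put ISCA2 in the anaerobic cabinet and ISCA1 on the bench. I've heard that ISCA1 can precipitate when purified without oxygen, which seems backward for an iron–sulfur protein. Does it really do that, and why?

Yes, it can, although ISCA2 tolerates the cabinet and air-purified ISCA1 keeps a nearly full, transferable [2Fe–2S] cluster. I can only speculate about why: perhaps their clusters react differently to redox conditions, or perhaps handling tips a barely soluble protein over.

Loading and transfer vary among laboratories, so I'll check both after purifying a split pellet each way. Spectra come first, since air can alter bound clusters. Disagreement means the cabinet, and agreement means following soluble, loaded yield. If only air works, I'll confirm the cluster type independently and use the bench.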